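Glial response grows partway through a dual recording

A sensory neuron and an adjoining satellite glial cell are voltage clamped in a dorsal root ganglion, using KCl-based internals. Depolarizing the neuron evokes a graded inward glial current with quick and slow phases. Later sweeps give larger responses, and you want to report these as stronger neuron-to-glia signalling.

Check the neuronal seal first. An unsealed pipette can eject K+ onto the glial cell during depolarization, so grading and timing cannot establish signalling. Turn off leak subtraction and confirm that the neuron shows membrane capacity transients and voltage-gated currents in those very sweeps. Exclude them if the transients have vanished and the current-voltage plot runs straight through zero. Symmetric glial on/off jumps and a time constant matching the glial cell's own +10 mV response also suggest the artifact, but these clues come from vestibular calyces, so trust the neuronal record most.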